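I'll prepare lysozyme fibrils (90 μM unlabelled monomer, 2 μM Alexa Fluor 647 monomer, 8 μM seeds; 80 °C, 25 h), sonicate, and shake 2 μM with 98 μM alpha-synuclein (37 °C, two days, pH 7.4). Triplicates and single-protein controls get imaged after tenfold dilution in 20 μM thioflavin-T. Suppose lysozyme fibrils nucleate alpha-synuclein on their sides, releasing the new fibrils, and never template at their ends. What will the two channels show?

The Alexa Fluor 647 channel reports only lysozyme, because the dye is covalently attached and the alpha-synuclein is unlabelled. Thioflavin-T binds amyloid of either protein, so lysozyme fibrils should appear in both channels and alpha-synuclein fibrils in the thioflavin-T channel alone.

Could sparse labelling make lysozyme look like alpha-synuclein? Only about 2% of its monomers carry dye. At roughly two monomers per nanometre of protofilament, that gives around four dyes per 100 nm, or forty per micrometre, assuming the labelled protein incorporates normally. The odd tiny sonicated fragment could be dark, but a fibril long enough to resolve should not be. The lysozyme-only control shows how these fragments look after the same incubation, so this does not upset the assignment.

Templating at the ends would leave a 647-positive segment continuous with a thioflavin-T-only extension. Nucleation on the sides followed by release leaves no such junction, and the new fibrils take no appreciable label with them. They then elongate using the roughly fiftyfold excess of alpha-synuclein, while the lysozyme fragments have essentially no monomer of their own to grow with. Occasional crossings or clumps may overlap in the images, but these will not give a consistent end-to-end pattern.

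Shaken alpha-synuclein may form some fibrils unaided, so its single-protein control should be blank at 647 and contain fewer thioflavin-T fibrils, provided it has not caught up by two days. The lysozyme control should contain only short, doubly fluorescent material.

In the mixture, the 647 channel will show short lysozyme fragments or small clusters, much as in their control. The thioflavin-T channel will show those same objects plus many separate, generally longer alpha-synuclein fibrils with no 647 signal. The overlay will show two distinct populations, without thioflavin-T-only tails growing from the labelled ends.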